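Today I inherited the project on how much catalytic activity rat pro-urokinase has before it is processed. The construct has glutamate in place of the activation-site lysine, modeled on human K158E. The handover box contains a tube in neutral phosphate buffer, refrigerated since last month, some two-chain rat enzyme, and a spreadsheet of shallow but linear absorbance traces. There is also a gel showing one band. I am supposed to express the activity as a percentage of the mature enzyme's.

The date on that tube bothers me. Human K158E seems to be cut after the glutamate by urokinase itself, even in the cold, so plasmin resistance gives me no assurance. One percent conversion could escape this gel and still supply most of the signal. The human evidence is thin, and I don't know that rat behaves likewise, so I need a fresh baseline.

I'll make new protein and add benzamidine to 10 mM in PBS, pH 7.4, as soon as dialysis ends. Each session will begin with a sizing column to strip the inhibitor from one aliquot. That aliquot goes directly into the assay, and anything unused goes in the waste.

My percentage is 100 × v / [kcat × E × S / (KM + S)], with v the blank-subtracted rate, E total enzyme, S substrate, and both constants measured on the two-chain rat enzyme.

I'll run gels with and without reductant every time, but a percentage that grows beyond replicate error is enough to retire the batch. If fresh protein matches the blank, I'll give an upper limit.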